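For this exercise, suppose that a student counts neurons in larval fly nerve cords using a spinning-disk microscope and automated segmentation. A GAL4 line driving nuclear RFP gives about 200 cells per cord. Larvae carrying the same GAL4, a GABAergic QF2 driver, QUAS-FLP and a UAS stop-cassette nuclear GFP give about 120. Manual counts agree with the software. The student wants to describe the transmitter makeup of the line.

Question 1. Can the student conclude that 60% of the pattern is GABAergic and that 80 cells are not?

Answer. No. Both calculations require the 120 GFP cells to be among the 200 RFP cells. They were counted in different genotypes with different reporters, so the intersection may include neurons that the RFP reporter never reveals. Such cells would raise the ratio and lower the difference. Accurate counting does not establish membership, and neither does the fact that 120 is less than 200.

Question 2. How could the student look for labelling outside the parent?

Answer. First, count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. Second, add the intersections. A surplus beyond counting error indicates overlap, outside cells or both, while a total near 200 could conceal equal numbers of missed and extra cells. Third, stain for GABA to measure purity in the GABAergic intersection and overlap in the other two. If mutually exclusive classes still exceed 200, outside labelling is likely. Fourth, compare positions and brightness, examine projections with a membrane marker, and look for leak in larvae lacking FLP. These checks are needed for each line, because too little is known to borrow a correction from another.

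Question 3. Which measurement answers the original question, and what can be reported without it?

Answer. Stain the RFP larvae themselves for GABA. In each cord, divide the number of cells positive for both RFP and GABA by the number positive for RFP. Subtraction is valid here too, because every scored cell carries the parent label. In situ hybridisation can supply the ChAT and VGlut classes. Multiplying 120 by its staining purity is no substitute, as outside cells may also contain GABA. Without the parent measurement, the student should report only the separate counts, named by driver, with genotype, spread and sample size.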